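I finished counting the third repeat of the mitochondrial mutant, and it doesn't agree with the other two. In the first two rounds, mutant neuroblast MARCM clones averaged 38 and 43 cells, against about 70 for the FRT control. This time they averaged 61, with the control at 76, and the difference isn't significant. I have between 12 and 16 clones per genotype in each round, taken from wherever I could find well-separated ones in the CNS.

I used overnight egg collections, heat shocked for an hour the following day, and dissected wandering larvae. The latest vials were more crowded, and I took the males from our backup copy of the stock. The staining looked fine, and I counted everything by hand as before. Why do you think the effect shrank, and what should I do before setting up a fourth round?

I suspect sampling and timing first. Lineages differ greatly in size, overnight collections vary the age at induction, and crowding delays wandering, possibly letting slow mutant clones catch up. Alternatively, the backup stock may be losing the mutation or carrying a modifier. You may also have sampled more false clones, since central brain neuroblasts can silence GAL80 and turn green while still heterozygous.

Replot your counts by region and lineage type. If the defect returns within matched lineages, sampling explains it. Normal clones confined to particular animals suggest a mixed stock. Analyze all three rounds together, testing genotype by round, since losing significance doesn't establish disagreement.

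Before repeating, check both stocks by sequencing or noncomplementation with a deficiency, and use verified males. Collect eggs for four hours, put 40 newly hatched larvae in each vial, heat shock, and dissect 96 hours later. Count one lineage type blind, in ten brains per genotype. Measure background labeling in unshocked siblings and, if possible, verify clones by protein loss. Never exclude one just for looking normal.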